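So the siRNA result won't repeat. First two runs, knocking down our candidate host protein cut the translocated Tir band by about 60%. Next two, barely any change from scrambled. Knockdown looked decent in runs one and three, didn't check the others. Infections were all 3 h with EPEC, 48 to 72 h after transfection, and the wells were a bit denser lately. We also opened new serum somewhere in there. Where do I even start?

Start with cell density. Run three had decent knockdown and no effect, so failed transfection is unlikely to be the whole story. Denser wells change both the effective MOI and the cells' susceptibility, and they can also weaken knockdown. First check your notes for which runs were 48 versus 72 h and when the serum changed, and blot any leftover lysate from runs two and four for the candidate.

Then do one experiment with scrambled and target siRNA at the old and new densities, in old and new serum if any old remains. Fix the interval at whatever run one used, aiming for about 70% confluence at infection in the sparser wells. Count a spare well per condition to set the MOI, and measure knockdown in every sample. If the effect returns only in sparse wells, fix your seeding number. If it follows the serum, which I think less likely, test and reserve a lot.

My second suspect is the 3 h endpoint, since Tir delivery can plateau and let knockdown cells catch up. Add a 90 minute point, and standardize EPEC preactivation, for example by diluting an overnight culture 1:50 into DMEM for about 3 h and using the same OD each time. An effect seen only early suggests the protein speeds delivery. Third is residual protein, because decent knockdown may still leave enough to function. Quantify it, and use 72 h if depletion is clearly better then.

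When you blot, measure the slower-migrating, host-modified Tir band on an unsaturated exposure, with an escN mutant as the negative control. Unmodified Tir from attached bacteria can hide a real drop.

If the effect returns, confirm it with a second siRNA or a rescue. If it stays absent across three controlled runs with good knockdown, treat the original 60% as unconfirmed and use a CRISPR knockout to settle it. Keep all four runs in the record either way.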